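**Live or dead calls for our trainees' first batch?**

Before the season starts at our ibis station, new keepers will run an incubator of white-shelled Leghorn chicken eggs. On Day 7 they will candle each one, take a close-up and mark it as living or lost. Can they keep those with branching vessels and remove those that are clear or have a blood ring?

**Best answer:** A candling image is made by light crossing the shell, so vessels show when they are well developed and the shell lets enough light through. In phone photographs of crested ibis eggs, beginners who rely on vessels overlook a strong sign of life, a sharp air-cell edge. Dark shells or the short period of vessel visibility may explain that. Your batch, though, consists of white chicken eggs on Day 7, with translucent shells and conspicuous vessels. Use the usual poultry rule: keep eggs with a branching network, and remove the clears and blood rings.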